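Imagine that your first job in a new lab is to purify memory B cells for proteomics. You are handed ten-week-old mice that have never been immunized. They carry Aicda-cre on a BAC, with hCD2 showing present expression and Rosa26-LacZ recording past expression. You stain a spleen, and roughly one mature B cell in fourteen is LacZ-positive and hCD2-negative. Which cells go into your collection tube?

Before you decide, look at cells too young to be memory, the T2 transitional cells in that same spleen. Divide their labeled fraction by the labeled fraction of mature cells outside germinal centers. Suppose that T2 cells are also about one in fourteen. Your ratio is one, and if labeling is steady and survival equal, development could account for nearly everything you meant to collect.

You see, a little Aicda expression early in life can trip Cre without giving visible hCD2. The cell then grows up naive and labeled. Will excluding CD93 help? No, because that cell has already lost it. Will a Cre-negative mouse warn you? No, because this recombination is real. Not every lab sees the same background, which is why you measure yours.

So make each cell show a second credential. Within the labeled resting population, take class-switched cells. If you want IgM memory too, remove marginal zone cells and require CD73, CD80 or PD-L2. You will lose some real memory, and you should say so. When you need more protein, pool more spleens.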